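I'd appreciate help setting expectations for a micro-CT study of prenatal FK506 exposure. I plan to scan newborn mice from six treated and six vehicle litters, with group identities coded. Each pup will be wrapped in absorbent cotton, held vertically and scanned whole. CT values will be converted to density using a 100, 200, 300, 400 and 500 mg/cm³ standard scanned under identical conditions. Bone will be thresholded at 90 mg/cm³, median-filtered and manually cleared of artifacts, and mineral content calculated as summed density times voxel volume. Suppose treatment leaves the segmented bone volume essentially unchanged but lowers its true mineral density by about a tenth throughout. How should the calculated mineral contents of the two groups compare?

Let's start with what this method normally relies on. Bone densitometry by micro-CT grew up around mature bone, which stands well clear of soft tissue, spans several voxels and gives readings that scale with mineral. Our newborn skeletons are thin and lightly mineralised, so we should check both ends of the scale.

At the top, could the densest bone clip and compress the difference? A substantial share of the mineral would have to sit in voxels above the scanner's ceiling. But these instruments routinely accommodate adult cortex at roughly 1,000 mg/cm³ or more, while we expect mostly a few hundred in newborn voxels. Our standards suit that range, and the 500 mg/cm³ standard is no ceiling, since occasional higher values are simply extrapolated along an approximately linear calibration. We can set clipping aside.

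At the bottom, thin bone shares voxels with soft tissue, so the threshold could matter. A voxel at 95 mg/cm³ would fall to about 86 and drop out entirely, exaggerating the loss. However, only voxels starting between 90 and 100 would cross, and we are supposing that segmented volume barely changes. As a rough illustration, losing 2% of the volume at that density, against a mean of 250, would cost less than one extra percent of the mineral. Faint bone missed in both groups lowers the absolute totals while doing little to their ratio.

Now we can multiply. Summed density times voxel volume is mean density times segmented volume, so the same volume at nine tenths of the density gives nine tenths of the content. We should expect the treated pups' calculated mineral content to be about 10% below that of the vehicle pups.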